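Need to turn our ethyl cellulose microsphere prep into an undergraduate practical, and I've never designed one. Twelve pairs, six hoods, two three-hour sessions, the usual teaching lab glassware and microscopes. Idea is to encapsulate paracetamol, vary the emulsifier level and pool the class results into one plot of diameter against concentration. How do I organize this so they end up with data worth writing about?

Use four emulsifier levels with three pairs each, so the plot has real replicates and survives a failed batch. Make the spheres in session one and measure them in session two. If your prep uses PVA, try 0.25, 0.5, 1 and 2%.

- Pilot the two extremes on one of the teaching stirrers, checking that the sizes clearly differ and the spheres harden within 90 minutes. Scale down if they don't harden, and keep your products as spares.
- Prepare the stocks beforehand, and fix the beaker, stir bar, volumes, speed and addition time, since mixing differences can swamp the trend.
- Use one stirrer model if you can, as different models can give different sizes at the same rpm. If you have to mix them, run all four concentrations on each model.
- Put two pairs in each hood on different concentrations, so a hood effect can't pass for an emulsifier effect.
- In session one, allow 40 minutes for briefing and setup, 20 for emulsifying, 90 for evaporation and 30 for filtering and cleanup. Leave the spheres to dry.
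- In session two, have each pair calibrate their microscope and measure 100 spheres, taking every one in successive fields to avoid favoring big ones. Save the last hour for pooling and discussion.

Collect the diameters in a shared spreadsheet and plot one mean per batch, labeled by stirrer, so students can compare variation within and between batches and check that the trend holds on each model.

Expect plenty of paracetamol to escape into an aqueous phase. If you have a UV spectrophotometer, measuring loading near 245 nm gives them a second result to explain.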